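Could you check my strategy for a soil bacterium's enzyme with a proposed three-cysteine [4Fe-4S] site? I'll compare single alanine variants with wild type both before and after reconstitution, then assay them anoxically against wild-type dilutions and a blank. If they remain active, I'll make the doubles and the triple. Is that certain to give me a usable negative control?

It is the right plan, but the triple remains a candidate until you test it. In Thermotoga maritima LarE, reconstituted singles look nearly normal and stay active, whereas the triple is almost inactive. Your enzyme could instead be disabled by one substitution or unfolded by three. Require cluster and activity in the parallel wild type, and accept any reconstituted single with no peak and only background activity. Otherwise, check the triple's folding, reconstitute it, and measure its absorbance and activity. If it is folded and assays at background, use it.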